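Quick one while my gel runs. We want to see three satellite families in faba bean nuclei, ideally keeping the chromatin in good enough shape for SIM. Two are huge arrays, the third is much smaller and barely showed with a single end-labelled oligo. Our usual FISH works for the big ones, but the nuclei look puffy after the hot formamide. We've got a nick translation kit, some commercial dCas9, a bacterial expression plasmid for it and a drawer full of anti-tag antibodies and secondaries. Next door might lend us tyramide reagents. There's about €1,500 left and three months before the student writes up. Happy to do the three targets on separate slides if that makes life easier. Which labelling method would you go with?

I'd use CRISPR-FISH (also called RGEN-ISL) with your commercial dCas9 and fluorescent guides. It needs no denaturation, so it preserves chromatin better for SIM. Check first that each repeat has conserved targets beside an NGG PAM.

Order one ATTO 550 tracrRNA, two crRNAs per large family and three or four for the small one, which should fit your budget. Use separate slides, starting with a large array.

Fix in 2 to 4% formaldehyde for about 20 minutes, isolate the nuclei and spin them onto high-precision coverslips. Assemble equimolar guide and dCas9, apply at roughly 100 nM in Cas9 buffer with magnesium, and incubate for an hour at 37°C in a humid box. Wash, postfix and counterstain, including a non-targeting guide control. If even the large arrays are weak, reduce fixation.

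Pool the guides for the small family. If it stays faint, stain the dCas9 with an antibody against its tag, if it has one, and a bright secondary. For more signal, put six ALFA tags on each end of dCas9 and detect with an anti-ALFA nanobody fused to rabbit Fc, then a secondary. Three per end is about half as bright, while twelve per end weakens labelling and adds background. The gain on small arrays is uncertain, so make this only if your lab purifies protein routinely, and check against the non-targeting control. I'd leave tyramide until last because its deposit can blur fine structure.

Give this a month. If the small family lacks PAMs or remains invisible, use a nick-translated probe, which carries far more label than your oligo. Postfixing before the shortest workable denaturation should limit the puffiness.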